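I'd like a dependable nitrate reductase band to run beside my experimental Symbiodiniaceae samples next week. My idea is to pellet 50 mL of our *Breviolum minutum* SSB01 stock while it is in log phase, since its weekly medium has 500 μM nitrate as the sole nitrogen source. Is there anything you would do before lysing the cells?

Yes, starve them and then feed them. Log-phase SSB01 stocks give an unreliable band, or none, despite living on nitrate, so a blank would not tell you whether your western worked.

Move the cells into nitrogen-free f/2 for four days. Restore 500 μM nitrate, leave out ammonium, and illuminate at 150 μmol photons per square metre per second. Take pellets directly from that medium three and six hours later. This reproducibly brings up the band at about 110 kDa, so use those pellets for your control lane.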